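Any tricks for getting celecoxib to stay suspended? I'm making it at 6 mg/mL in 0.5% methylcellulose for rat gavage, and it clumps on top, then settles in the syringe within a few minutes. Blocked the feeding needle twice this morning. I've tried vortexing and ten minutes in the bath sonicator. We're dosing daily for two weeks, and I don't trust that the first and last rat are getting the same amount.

Clumping on top means the powder isn't wetting, so add Tween 80 and make a paste before diluting. Sonication won't do much for dry, floating clumps.

1. For 50 mL, grind 300 mg celecoxib finely in a mortar.
2. Prepare 0.5% methylcellulose with 0.1 to 0.2% Tween 80. Disperse the methylcellulose in a third of the water at about 80 °C, add the rest cold, and refrigerate overnight. Use 400 cP, since 15 cP is too thin to hold much up.
3. Work a few drops into the powder until completely smooth, then dilute gradually, rinsing the mortar into the final volume.
4. Stir for 30 minutes and keep it stirring gently throughout dosing.
5. Draw each dose from mid-depth just before giving it, through a 16 gauge feeding needle for adult rats. Don't preload syringes.

Make it fresh daily unless you have stability data, and give controls the same vehicle with Tween. If it still settles quickly, go to 1% methylcellulose. If it still blocks, halve the concentration and double the volume, staying within 10 mL/kg and your protocol.

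To check uniformity, sample the start and end of a mock run, dissolve and dilute in methanol, and compare absorbance near 252 nm. Aim for agreement within 10%, and rotate dosing order daily.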